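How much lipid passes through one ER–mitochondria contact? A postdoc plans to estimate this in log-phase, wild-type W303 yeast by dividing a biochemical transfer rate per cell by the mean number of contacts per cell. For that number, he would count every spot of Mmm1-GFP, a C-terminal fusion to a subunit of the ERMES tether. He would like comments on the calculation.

Counting every spot is customary, but it would inflate his denominator and understate transfer per contact. In W303, roughly a quarter of cells with C-terminally tagged Mmm1 carry spots that are away from mitochondria and lack detectable ERMES partners. A plausible mean count does not exclude them. Any Mmm1 spot needs checking against mitochondria in individual optical slices before it is called a contact. He should tag Mdm12 or Mdm34 C-terminally at the native locus, add a mitochondrial marker, and measure both the count and the transfer rate in that strain.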